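A hasty reader of compression tests would say that calcium weakens the protein network of a heat-set pea gel. Yet calcium also thickens the starting mixture, which traps air, and the gel probably squashes easily because it contains voids. Cutting it open helps to judge. A test on a whole specimen reports on everything in it, including features nobody intended to compare.

Users of our aerosol chamber should bring that thought to proposals like this one.

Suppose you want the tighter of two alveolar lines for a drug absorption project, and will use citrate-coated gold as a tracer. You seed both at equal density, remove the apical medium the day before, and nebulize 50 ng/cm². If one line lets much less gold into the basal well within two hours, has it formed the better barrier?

This test also loads a whole specimen and attributes the outcome to one component, so any other component that differs can decide the ranking. Basal gold corresponds to hardness, the epithelium to the protein network, and the liquid that cells accumulate on top to the voids. Its depth can differ severalfold between lines. A deep layer dilutes the tracer and lengthens its journey, so you might select the wetter line believing it tighter. As with the gels, the explanation is plausible but unproven.

We ask you to measure depth before exposure, on about ten spares per line. Keep these out of resistance assays, which add liquid. Pipette without rinsing, calculate µm as 10 × volume (µL) / area (cm²), and add the depth our nebulizer deposits. Then collect surface rinses, cells and basal medium separately at two and 24 hours. If the apparently tighter line has deeper liquid, retains gold there and eventually catches up, repeat at equal depths before choosing it.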